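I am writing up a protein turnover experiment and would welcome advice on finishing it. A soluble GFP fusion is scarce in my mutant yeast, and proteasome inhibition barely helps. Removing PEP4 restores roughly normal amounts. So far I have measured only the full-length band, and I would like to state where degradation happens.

Find out where the restored protein sits before naming a compartment. With vacuoles stained, a direct substrate should appear inside them in the double mutant. Mutant cells retaining Pep4 should show vacuolar fluorescence and a 27 kDa GFP fragment that depends on Pep4. Also compare phosphatase-treated and untreated extracts to learn whether rescue reduces phosphorylation.

Abundance cannot settle this, because even strong rescue may be indirect, conceivably through nutrient signals that control stability, although that remains a hypothesis. If the protein stays cytoplasmic, write that its loss requires vacuolar protease function and that the site is unresolved.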